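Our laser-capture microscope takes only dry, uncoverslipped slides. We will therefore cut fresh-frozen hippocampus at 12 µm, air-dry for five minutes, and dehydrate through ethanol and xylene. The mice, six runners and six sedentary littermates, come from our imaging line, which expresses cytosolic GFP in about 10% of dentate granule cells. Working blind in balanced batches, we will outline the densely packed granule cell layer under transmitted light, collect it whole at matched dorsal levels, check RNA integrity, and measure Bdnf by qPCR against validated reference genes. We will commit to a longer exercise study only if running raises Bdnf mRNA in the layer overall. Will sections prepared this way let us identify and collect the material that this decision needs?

The decision requires a recognizable granule cell layer, usable RNA and comparable sampling between groups.

The preparation puts GFP at risk, because soluble cytosolic protein can leak from unfixed, thawed sections, and dehydration suppresses its fluorescence. That would matter if green cells had to be selected. Here, however, the whole layer is outlined under transmitted light, so losing the signal removes nothing the measurement uses.

The next issue is whether the layer remains visible without a coverslip. Dry sections lose fine cellular detail, but the tightly packed granule cell bodies form a distinctive V-shaped band several cells deep, bordered by the much sparser molecular layer and hilus. Tracing it does not require resolving individual cells. Brief drying followed by ethanol and xylene also limits the water that RNases need, and integrity will be checked directly. At 12 µm, each section should supply hundreds of cells or more, a suitable scale for qPCR.

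If running raises Bdnf in the layer overall, this material should show a higher normalized signal in runners. To produce that result without a real increase, or to conceal one, the procedure would need to treat the groups differently or substantially dilute the layer. Matched dorsal levels address regional differences, blinding and balanced batches address outlining and processing bias, and validated reference genes address a shifting denominator. A few neighbouring cells caught at the edges will be greatly outnumbered by granule cells. Running may also add young neurons, but these belong to the layer whose overall expression is the stated criterion.

Sections prepared this way should therefore provide the material that the decision needs, and the work can proceed as planned.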